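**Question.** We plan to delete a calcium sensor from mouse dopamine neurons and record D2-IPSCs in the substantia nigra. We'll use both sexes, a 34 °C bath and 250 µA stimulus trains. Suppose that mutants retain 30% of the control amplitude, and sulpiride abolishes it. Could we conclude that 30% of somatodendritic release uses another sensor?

**Best answer.** You would be assigning a leftover signal to a source that your assay can't identify. Anything else that sustains the signal will hide part of the damage. The protein Alix offers an example: a fragment of it holds its partner at two sites, so a binding test stays positive after one contact breaks.

Your surviving contact is the norepinephrine axons. Electrical trains recruit them, and their transmitter activates the same sulpiride-sensitive receptors, so 30% would overstate survival.

Their input is modest in controls but can be roughly half of a mutant's response. Suppress it in both genotypes with the α2 agonist UK14,304 (1 µM, about eight minutes), check recovery in 1 µM idazoxan, and compare the UK14,304-resistant amplitudes before proposing another sensor.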